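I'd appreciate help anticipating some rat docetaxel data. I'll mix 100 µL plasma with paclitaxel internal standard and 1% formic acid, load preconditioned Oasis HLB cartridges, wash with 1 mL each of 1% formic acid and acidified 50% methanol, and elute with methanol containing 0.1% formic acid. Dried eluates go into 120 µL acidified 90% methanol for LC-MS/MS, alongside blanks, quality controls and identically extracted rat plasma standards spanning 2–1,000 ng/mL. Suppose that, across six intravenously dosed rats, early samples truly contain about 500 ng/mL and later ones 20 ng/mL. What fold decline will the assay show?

We start with a true ratio of 500 to 20, and ask whether any step treats those two samples differently from each other or from the standards. A constant fractional loss will simply calibrate out.

Let's take the cartridge and washes first. Formic acid helps release the drug from plasma proteins, and docetaxel stays neutral. The 50% methanol wash sounds strong, but both taxanes are hydrophobic enough to stay largely on HLB until the methanol elution. Our high sample carries only 50 ng, far below cartridge capacity, so recovery should not depend on concentration.

Next we have the acid, the drying and the tube walls. Taxanes can degrade or adsorb, and a fixed loss would hurt the low sample most. However, epimerisation and ester cleavage are chiefly problems in base, brief exposure to dilute formic acid is mild, and 90% methanol redissolves both compounds well. The extracted standards share all these steps, and 20 ng/mL is ten times our lowest standard.

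Then we have one ingredient that the standards may lack, the dosing vehicle. If it contains polysorbate 80, some could reach the eluate and suppress ionisation in early samples. To turn 25-fold into 20-fold, it would have to lower the docetaxel-to-paclitaxel response ratio by 20%. Rat plasma esterases break polysorbate down quickly, chromatography separates much of what remains, and a closely eluting paclitaxel should share much of any suppression. We would therefore expect a small bias at most, and a dip in paclitaxel peak area in the early samples would be the sign to look further.

So we should see about a 25-fold decline, with readings near 500 and 20 ng/mL, both comfortably inside the calibration range. The change from 100 µL of plasma to 120 µL of extract applies equally to the standards and needs no correction.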